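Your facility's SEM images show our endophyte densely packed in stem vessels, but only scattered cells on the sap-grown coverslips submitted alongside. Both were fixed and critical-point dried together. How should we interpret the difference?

Most likely, vessels retain cells much better than coverslips do. Their cellulose-rich walls offer attachment, and pits, wall thickenings and vessel ends trap cells, while loosely attached growth washes off glass at every solution change. Processing the samples together doesn't equalise that loss, so the images alone don't show that the endophyte forms biofilms only in the plant.

I'd consider three explanations, in this order:

1. Cells never attached well. A xylem bacterium can grow in sap yet form little biofilm on bare glass. Try sterile stem slices or cellulose in the same sap, or mimic the wall by coating coverslips with carboxymethyl cellulose-dopamine conjugate (20 mg/mL in water plus 20 µL of 1 M NaOH per mL, overnight at 37°C, then three rinses). The coating may not help every species, so include bare glass and cell-free coated controls.
2. Cells grew on the glass but were lost during preparation. Matrix remnants or surviving patches would support this. Fix before rinsing, exchange solutions gently and keep the surface submerged.
3. The culture supported less growth. A small volume of static sap is soon depleted, whereas vessels are continually supplied, often for much longer. Replace the sap daily or use a flow cell.

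The quickest check is to grow duplicate coverslips, examine them live by phase contrast before and after a gentle rinse, and look again after fixation and dehydration. Coverage that disappears indicates handling loss, bare glass under turbid sap indicates poor attachment, and few cells anywhere indicates poor growth.

If glass stays sparse, submit sap-grown stem slices with an uninoculated control, which makes a fairer comparison with the plant.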